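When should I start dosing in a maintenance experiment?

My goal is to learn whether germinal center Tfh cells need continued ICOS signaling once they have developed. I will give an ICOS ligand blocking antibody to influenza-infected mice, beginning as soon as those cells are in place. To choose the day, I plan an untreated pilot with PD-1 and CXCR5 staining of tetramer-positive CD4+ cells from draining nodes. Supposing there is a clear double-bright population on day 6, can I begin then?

Choose the start day from evidence of germinal centers (GCs) and from Bcl6 intensity. In this infection, double-bright cells are present on days 6–7, ahead of any GCs. Their Bcl6 resembles that of the intermediate population and falls far short of what the same gate reaches later. Blocking then could prevent GC-Tfh cells from developing, and you would misread that as a failure to maintain them.

The early mismatch isn't seen consistently across labs, so use your pilot to check it. Include day 6 or 7, day 14, and a couple of days in between.

1. Determine at each point whether GCs have formed. Count GC B cells by flow, and examine nodes from companion mice for GL7+ IgD-negative areas.
2. Partition tetramer-positive CD44^hi CD4+ cells into CXCR5-negative, intermediate and high gates. Reuse the same boundaries and detector settings every day, or technical drift may look like maturation.
3. Stain with a Bcl6 antibody and record mean fluorescence intensity (MFI) in all three gates and in naive CD4+ cells. Don't substitute percent positive, as early cells are already well above naive and can score positive long before they reach their final level.
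4. Calculate (MFI of high gate − MFI of naive) / (MFI of intermediate gate − MFI of naive). A ratio of roughly 1 means the double-bright cells have only intermediate Bcl6. No particular ratio has been validated as marking GC-Tfh cells, and the denominator can move, so plot the raw values beside it.

Now set the schedule. If double-bright cells appear only after GCs do, start dosing when the ordinary gate fills. If they come earlier but are already as bright for Bcl6 as on day 14, start when the B cell counts and sections confirm GCs. If they come earlier with intermediate Bcl6, wait until GCs are present and Bcl6 has climbed toward its day 14 level, and give the first dose then.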